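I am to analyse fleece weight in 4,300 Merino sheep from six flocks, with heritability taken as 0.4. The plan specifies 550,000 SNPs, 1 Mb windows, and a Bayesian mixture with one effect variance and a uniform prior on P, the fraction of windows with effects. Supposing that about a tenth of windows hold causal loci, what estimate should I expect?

What catches my eye is the imbalance: over a hundred candidate predictors per observation, with the data left to decide how many sets of them matter. Given enough candidates, any set contains a few that match the residuals by luck. That is probably how empty sets get accepted, and each acceptance raises the estimated proportion, easing entry for the next.

My sets are windows of about 200 SNPs. In simulated cattle at similar dimensions, this model takes in almost every window. For real sheep that is only a suspicion, but I shouldn't be surprised by a P near one, and I could wrongly report that fleece genes lie everywhere. Matching chains wouldn't reassure me, since all could be inflated together. Nor would a modest P under window-specific variances, which hand back roughly the starting value.

So I'll get P from about 50,000 evenly spaced SNPs with a common variance, expecting ten SNPs per included window and starting chains at 0.04 and 0.4. To test my suspicion, I'll simulate traits with P of 0.1 on these genotypes and fit both densities. If even the sparse panel misses, I'll thin further or report a range of assumed values. If it succeeds, I'll fix P at the fleece pilot's posterior mean for the full panel, with two SNPs expected per included window and the variance prior recalculated.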